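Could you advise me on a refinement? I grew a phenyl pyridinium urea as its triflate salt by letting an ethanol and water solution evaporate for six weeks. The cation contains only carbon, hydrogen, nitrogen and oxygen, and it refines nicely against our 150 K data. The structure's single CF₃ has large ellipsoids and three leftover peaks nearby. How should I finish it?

Treat this as routine disorder. Long spells in aqueous ethanol raise a chemical question when CF₃ sits on an aromatic ring, particularly para to NH in a basic salt, because it may turn into a carboxylic acid. Your only CF₃ is bonded to sulfur in triflate, which is very resistant to hydrolysis under these conditions.

Start by looking at the sulfur and oxygens. If they are well defined, split only the fluorines, using your leftover peaks for the second set. If they are smeared too, split the whole anion, as triflate often occupies two overlapping positions.

Put the alternatives in separate parts with occupancies summing to one. Restrain corresponding bond lengths and angle distances to match, expecting C–F near 1.33 Å, S–O near 1.44 Å and S–C near 1.82 Å. Refine isotropically at first, then anisotropically with displacement restraints.

You are finished when the residual density is featureless, the ellipsoids look physical and the contacts to the NH donors make sense. Keep your expected formula and describe the restraints in the paper.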